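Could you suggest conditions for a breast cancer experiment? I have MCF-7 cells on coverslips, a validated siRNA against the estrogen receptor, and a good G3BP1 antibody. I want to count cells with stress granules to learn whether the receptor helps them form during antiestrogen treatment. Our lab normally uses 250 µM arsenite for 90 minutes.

Receptor knockdown only delays granule assembly, so strong stress or late fixation can hide its effect. Pretreat control-siRNA cells with antiestrogen or vehicle for 24 hours, then try 0, 10, 20, 50 and 100 µM arsenite for an hour. Pick the lowest dose giving clear granules with antiestrogen while vehicle stays at background. Under that combination, compare knockdown with control at 30, 60 and 75 minutes, looking for an early deficit that closes. These numbers come from one prostate line, so adjust the timing to your controls and confirm with another siRNA.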